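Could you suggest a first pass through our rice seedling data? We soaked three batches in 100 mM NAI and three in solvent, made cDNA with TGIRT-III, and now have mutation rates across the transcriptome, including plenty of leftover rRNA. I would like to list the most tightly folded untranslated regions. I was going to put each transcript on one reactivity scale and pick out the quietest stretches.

Your list could fill up with A-rich stretches that are actually open. Adenine, usually a strong SHAPE responder, can respond least when TGIRT-III reads NAI adducts. Support for this is narrow, so measure it in your seedlings. Before scaling, subtract solvent rates from treated rates and average the differences by base. Repeat at exposed, unpaired rRNA positions. If adenine trails even there, suspect the assay. Then rank your regions with and without adenines, and trust the candidates that stay quiet on C, G and U alone.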